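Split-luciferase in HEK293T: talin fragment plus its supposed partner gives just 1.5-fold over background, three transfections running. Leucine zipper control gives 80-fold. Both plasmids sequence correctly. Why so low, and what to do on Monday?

My best bet is that the luciferase halves cannot reach each other in this tag arrangement, or that one fusion is poorly expressed. The zipper shows that the reagents and reader work, but correct sequence guarantees neither protein nor geometry. For now, 1.5-fold is inconclusive.

On Monday, blot both fusions alongside the zippers, using leftover lysate if you have it. If one is missing or clipped, move its tag and check that the talin boundaries preserve whole domains, since cutting into a helical bundle destabilises it. Look at raw counts too. If the pair and its negative control are both bright, overexpression may be hiding the difference, so try 50, 5 and 0.5 ng of each plasmid per 96-well, topped up with carrier DNA, and read at 24 hours. Measure background with each fusion against an unrelated protein of similar abundance and location.

Start cloning the other orientations the same day. Putting each half on each end of each protein gives eight pairings, and flexible linkers of about 15 residues help. If the partner spans the membrane, keep its tag cytoplasmic.

If both proteins express and every orientation is flat, suspect a masked site or weak binding. Talin constructs containing both F3 and R9 can autoinhibit, and vinculin sites in the rod are buried until force exposes them. Try the minimal binding domain or, for vinculin, its D1 domain against an isolated talin helix. Talin head binds integrin tails weakly and relies on membrane lipids, so use a membrane-anchored tail and read live cells if your system allows. A known partner of your fragment makes a much better positive control than the zipper, and even a modest signal is credible if a binding-site mutation removes it without lowering expression.

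If two more weeks yield nothing, switch to mitochondrial recruitment in cells or a binding assay with purified fragments at micromolar concentrations before concluding that they do not interact.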